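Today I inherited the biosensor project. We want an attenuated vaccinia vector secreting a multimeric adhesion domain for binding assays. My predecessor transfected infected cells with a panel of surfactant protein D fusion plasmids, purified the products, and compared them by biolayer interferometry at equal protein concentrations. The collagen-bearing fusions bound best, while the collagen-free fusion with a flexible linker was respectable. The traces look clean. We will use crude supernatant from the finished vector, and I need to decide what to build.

The standard move is to build the best binder, but these traces tell me only about performance per unit protein. Our supernatant's activity will be roughly that times concentration, and I have no concentration from a recombinant. Even the transfection yields would not settle it. Collagen-bearing fusions can express adequately from plasmid yet badly from the genome, enough to lose to a weaker design.

I will therefore start two viruses together, the best binder and the collagen-free linker fusion. Another collagen construct might just fail in the same way.

After sequencing and titring, I will infect our production cells at one multiplicity and collect at one time. On the sensor, I will run serial dilutions without equalising protein, alongside any saved transfection medium, and record the dilution reaching a fixed, unsaturated response. A reducing blot for a common epitope should expose any yield problem. Whichever virus repeatedly gives more activity per volume gets the job, assuming it grows like empty vector.

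I tentatively expect better expression without collagen, though that rests on a single partner in Copenhagen vaccinia. Ours could differ.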